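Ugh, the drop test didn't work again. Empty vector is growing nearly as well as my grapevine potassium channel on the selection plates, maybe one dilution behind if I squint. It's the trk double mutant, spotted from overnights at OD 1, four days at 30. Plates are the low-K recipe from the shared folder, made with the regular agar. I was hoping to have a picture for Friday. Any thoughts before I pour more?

My bet is the regular agar, which can carry enough potassium to feed the mutant. Repour with 1.5% agarose at 0.1, 0.5, 2 and 100 mM KCl. Check the recipe first, though, because standard yeast nitrogen base supplies about 7 mM potassium. Use a potassium-free base or arginine phosphate medium, and avoid KOH.

Carryover is next, so wash the cells twice in water and spot tenfold dilutions from OD 0.1. It mainly boosts the densest spots, whereas potassium in the plates supports every dilution.

If vector still grows, suspect a suppressor and retransform from frozen stock, maintaining cells on 100 mM KCl.

For Friday, photograph from day two, include KAT1 if you have it, and run the same series in liquid as an agar-free backup.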